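How much does a negative stain really tell me? I've been reading that zebrafish livers overproducing UHRF1 stop binding a stain for their natural biotin, probably as their cells lose specialised functions. The organ is still there, lit by a fluorescent transgene.

Then there are impaired T cells in tumours. A probe for their antigen receptor can miss cells that a cytokine assay detects, probably because binding demands more or stronger receptors. In each case, altered cells fail one test and pass another.

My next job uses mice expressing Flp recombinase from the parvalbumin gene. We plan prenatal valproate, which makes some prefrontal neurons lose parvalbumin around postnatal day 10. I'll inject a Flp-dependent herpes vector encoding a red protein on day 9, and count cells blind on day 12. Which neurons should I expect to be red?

My cells will also be failing their usual test, which makes it tempting to assume that they'll fail all others. Parvalbumin is my biotin stain, and recombination is my second assay. If I expect only parvalbumin-positive cells, I could dismiss real responders as background and undercount them.

With Cre drivers, neurons newly negative for marker transcript and protein can still hold enough recombinase for a fast virus, no reporter allele needed. I therefore suspect that I'll see red cells both with and without parvalbumin. But Flp is a different protein, and the reason Cre remains is unknown. I'll validate a Flp stain, then compare treated and control pups on day 9. Steady Flp counts with more parvalbumin-negative cells would justify injecting then.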